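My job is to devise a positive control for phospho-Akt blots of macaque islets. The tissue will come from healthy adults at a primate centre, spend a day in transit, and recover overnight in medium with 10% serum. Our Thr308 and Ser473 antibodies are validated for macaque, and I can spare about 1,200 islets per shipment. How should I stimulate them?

The obvious worry is species cross-reactivity, but the antibody validation disposes of that.

What holds my attention is the ordeal between animal and assay. Living tissue reacts to manipulation, and a function suppressed by that reaction can look naturally weak. I remember that a sharp corner on a piece of isolated chick retina can set off a spreading wave that mutes its response to light, probably because of minor damage. My equivalents are the isolation and journey, followed by a test of hormone responsiveness. If I simply add ligand, I might see almost nothing and decide that macaque islets signal poorly.

The retina can't tell me what to do about it, but human islets offer a lead. After isolation and shipping they can resist insulin and IGF-1, even from non-diabetic donors, partly through persistent mTOR/S6K1 feedback that handling may induce. Damping mTOR can restore both Akt sites. Other labs' results are mixed, and extending this to macaques is a guess I must test.

I'll use eight groups of 150 islets: vehicle, 100 ng/mL IGF-1, and the sensitizer MSDC-0160 at 10, 20 and 50 µM, each with and without IGF-1. After 90 minutes at 37°C, I'll measure phospho-Akt against total Akt and look for falling phospho-S6. If IGF-1 suffices across shipments, I'll use it alone. Otherwise I'll keep the lowest combination dose, if any, that clearly lifts both sites.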